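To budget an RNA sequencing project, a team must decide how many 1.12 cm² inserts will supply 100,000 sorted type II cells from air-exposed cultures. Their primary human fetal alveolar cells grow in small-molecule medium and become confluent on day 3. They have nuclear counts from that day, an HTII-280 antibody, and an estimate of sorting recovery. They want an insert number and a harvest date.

Budget for 14 days submerged followed by 7–14 days in air. Each insert yields area × cell density × type II fraction × recovery, so the number needed is 100,000 divided by that product. The fraction is small at confluence because type II cells accumulate afterward. Submersion favors this accumulation, whereas later air exposure maintains and matures the population. It follows that lifting on day 3 lowers the fraction and demands more inserts. With delayed lifting, provisionally use 0.1. That figure is uncertain, so measure density and HTII-280+ fraction on a finished insert before ordering.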